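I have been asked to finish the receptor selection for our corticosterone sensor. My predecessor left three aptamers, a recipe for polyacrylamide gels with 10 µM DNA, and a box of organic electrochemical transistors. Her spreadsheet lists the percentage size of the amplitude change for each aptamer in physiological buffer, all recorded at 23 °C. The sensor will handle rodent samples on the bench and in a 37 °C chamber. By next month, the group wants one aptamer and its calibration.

What would these devices actually be sensing? Corticosterone is uncharged, and the gel is dilute and salty, so I expect little Donnan effect. That does not doom the design, because refolding can evidently change the DNA layer's capacitance, roughly permittivity times area over thickness.

But then the signal depends on the fold before binding, and temperature can shift that fold. An aptamer could bind throughout our range yet lower the amplitude when cool, do nothing in the middle, and raise it when warm. The spreadsheet cannot reveal this, since it has one temperature and no signs. I need signed responses at several temperatures before I eliminate anything.

First, I will make three gels per candidate and nonspecific DNA gels, matching loading and buffer. I will control the gel temperature at 18, 21, 25, 30, 35 and 37 °C. If devices run short, 21, 25, 35 and 37 °C will do for screening.

At each setting, I will repeat the hormone-free reading until it settles, then step the concentration upward with 15-minute incubations. Toggling the gate gives me the amplitude ΔV, and I will log R = ΔV − ΔV₀, plus or minus, using the blank from that setting.

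Only responses clearly beyond the controls get fitted to R = Rmax·c/(KD + c), where c is free hormone. I will label KD as apparent, since tethering may hurt some candidates more.

Next, I will assign each aptamer a polarity at each temperature and fill in around any zero crossing. Transfer curves should agree with the amplitudes, and non-faradaic impedance should show the capacitance change reversing along with the signal. For silent points, calorimetry will tell me whether binding remains. A near-zero ΔCp = dΔH/dT would suggest little refolding, and I can compare circular dichroism with and without hormone.

The winner must respond strongly in one direction from bench to chamber. Failing that, we thermostat well clear of the null. The precedent is just two cortisol aptamers on one platform, so I will not assume that ours reverse, or borrow their temperatures or signs.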